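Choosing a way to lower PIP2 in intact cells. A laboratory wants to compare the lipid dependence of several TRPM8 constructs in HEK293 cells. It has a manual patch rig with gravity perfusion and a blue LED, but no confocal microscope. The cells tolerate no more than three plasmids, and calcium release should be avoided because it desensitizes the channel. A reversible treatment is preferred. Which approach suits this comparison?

The voltage-sensitive phosphatase Dr-VSP suits this best. It needs one extra plasmid, releases no calcium and reverses within about a minute.

Record in calcium-free bath with 5 mM EGTA and 2 to 4 mM MgATP internally. Evoke current with 100 to 500 µM menthol at −60 mV, step to +100 mV for 0.1 to 5 seconds, and measure inhibition back at −60 mV. Compare the durations giving half inhibition.

- Include catalytically inactive VSP as a control.
- Hold temperature constant and use equally effective menthol concentrations across constructs, since both affect apparent PIP2 affinity.
- If inward currents are too small, use the blue LED with CRY2-5-ptase and CIBN-CAAX. This allows recording at positive voltages, but takes all three plasmid slots and recovers over minutes.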